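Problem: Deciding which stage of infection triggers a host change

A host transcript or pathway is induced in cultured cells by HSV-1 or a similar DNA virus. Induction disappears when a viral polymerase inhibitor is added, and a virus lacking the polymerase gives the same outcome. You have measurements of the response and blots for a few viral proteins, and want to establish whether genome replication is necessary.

Possible cause: Replication may be necessary, but stopping it also leaves few templates, and total viral RNA can drop by an order of magnitude. Drug and deletion share this effect, so their agreement cannot distinguish the explanations.

What to do:

1. Above all, include an existing mutant that fails to replicate for another reason and keeps transcribing strongly. For HSV-1, use one lacking ICP4. Although arrested earlier, it can accumulate more RNA than a polymerase-null virus. Run it with mock, wild type and your original blocks. Include a virus without immediate-early expression to test entry alone, and individual ICP0, ICP22 and ICP27 mutants.

2. Assay genome amplification, each viral gene class and the response throughout. For tRNAs, measure precursors separately, since the stable mature pool masks changes.

3. Measure total viral RNA everywhere, including drug-treated samples. Marker blots are no substitute. Add spike-ins to equal total RNA inputs ahead of ribosomal depletion, and make sure rRNA is unchanged. Divide viral reads by spike-in reads and multiply by one million. Avoid library-size scaling, which is skewed by differences in host shutoff.

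4. Make a table of the processes completed in each infection. One inducing, nonreplicating virus outweighs any number of negative polymerase blocks. Verify it by genome qPCR and an independent response assay. If none induces, the question stays confounded unless some reach the RNA levels of inducing infections.

5. Look for a responsible transcript among those more abundant in all inducing infections than in the polymerase-null one. Test available deletions against their parental strains, since stop-codon mutants retain the RNA and overlapping noncoding transcripts. If none is needed and induction follows total viral RNA, provisionally favor amount.

Limits: Evidence for the amount explanation is thin and correlational, with no known threshold, so check the relationship in your own replicates. Redundancy, a mutant-specific route and a contribution from replication in normal infection all remain possible.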